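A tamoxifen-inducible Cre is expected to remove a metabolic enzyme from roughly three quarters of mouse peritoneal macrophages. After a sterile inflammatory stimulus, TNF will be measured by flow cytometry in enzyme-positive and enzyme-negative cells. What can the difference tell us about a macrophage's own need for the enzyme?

Call the deleted cells' response D, the retaining cells' E, and that of separate, equally stimulated controls C. Then C − D = (C − E) + (E − D). Comparing within mutants measures only the last term, missing any shared deficit.

Such a deficit conceals an intrinsic defect in mesenteric node CD4+ cells of helminth-infected Bcl11b dLck-iCre mice. For macrophages this isn't established, so measure C. If E matches C, use E. If E and D are similarly low, compare mutant and control donors within mixed marrow chimeras before dismissing an intrinsic role.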